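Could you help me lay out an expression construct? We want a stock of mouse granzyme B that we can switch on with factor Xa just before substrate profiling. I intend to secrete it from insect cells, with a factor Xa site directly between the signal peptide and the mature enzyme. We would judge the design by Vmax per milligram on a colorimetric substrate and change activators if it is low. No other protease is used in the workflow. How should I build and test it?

The usual design puts the new site alone in front of the enzyme, but a low reading from it cannot separate a poor site from a poor scaffold. In trypsin secreted by human HEK293T cells, a prostate-specific antigen site gives much less activity when it replaces trypsinogen's acidic propeptide than when it follows it. Granzyme B from those cells also appears to benefit from that segment, though tag placement and incubation time could contribute. With insect cells and factor Xa, this is a risk to test, and one extra construct will test it.

1. Make your lead construct in the order signal peptide, trypsinogen's acidic segment, factor Xa site and mature granzyme B. Leave nothing between the cut and the mature isoleucine, which must become the free N-terminus.
2. Build your original design in parallel, with an identical C-terminal tag on both.
3. Express them together and blot the media. Leaving out the segment may reduce yield, although the evidence for that is thin.
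4. Purify both by the same procedure and check their purity, since contaminants distort activity per milligram.
5. Incubate equal amounts with and without factor Xa, starting from the supplier's conditions. Sample over 24 hours for cleavage and activity.
6. Compare each treated Vmax with its untreated partner so that background is not counted as activation. Include factor Xa alone as a blank.
7. If neither protein activates, try your factor Xa on a free peptide carrying the site. Good cleavage there points you back to the protein constructs.

The added segment lets enterokinase activate the enzyme too, but your workflow contains none. Use the simpler construct if the two perform equally. Otherwise, keep the segment as your default, and don't change activators until these checks are done.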